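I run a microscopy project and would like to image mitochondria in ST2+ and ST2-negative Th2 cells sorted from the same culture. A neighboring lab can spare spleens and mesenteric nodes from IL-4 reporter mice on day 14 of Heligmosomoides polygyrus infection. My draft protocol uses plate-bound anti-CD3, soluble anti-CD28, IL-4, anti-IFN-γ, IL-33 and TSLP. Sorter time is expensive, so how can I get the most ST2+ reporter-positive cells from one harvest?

Your biggest gain will come from removing anti-CD3 and anti-CD28. Infection has already primed these cells, and restimulating them makes ST2+ cells both rarer and fewer despite the IL-33. Instead, give unselected CD4+ cells five days in uncoated wells with human IL-2 at 100 U/mL and mouse IL-33 at 25 ng/mL, omitting IL-4 and anti-IFN-γ. Expect about half of the reporter-positive cells to carry ST2, which supplies both imaging populations. TSLP boosts yield only when paired with IL-25, at 25 ng/mL each, and gives less thoroughly characterized cells.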